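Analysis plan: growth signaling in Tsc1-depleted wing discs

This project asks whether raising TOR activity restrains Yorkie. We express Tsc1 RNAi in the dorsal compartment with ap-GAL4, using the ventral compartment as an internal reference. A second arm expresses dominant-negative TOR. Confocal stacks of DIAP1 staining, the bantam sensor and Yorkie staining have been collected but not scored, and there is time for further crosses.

DIAP1 and bantam signals arise from transcription followed by further regulation. Both oppose apoptosis, and high TOR can lower them together without detectably changing Yorkie activity. Low TOR makes pouch Yorkie more nuclear and less phosphorylated while reducing its binding and output. Our existing images therefore provide secondary outcomes only.

The primary outcomes will be dorsal-to-ventral pouch ratios for fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer, compared with driver-only discs. Yorkie knockdown must lower each reporter. Inhibition crosses will include 29°C, since ex-lacZ can miss the effect at 25°C.

If readouts conflict, we will perform Yorkie chromatin immunoprecipitation on 150–200 discs per genotype, using disc-wide expression and IgG, unrelated-locus and knockdown controls. TOR inhibition will begin 8–10 hours before dissection.

We will conclude that Yorkie activity is reduced only if reporters fall, ideally with reduced occupancy and stable unrelated genes. Lower DIAP1 and bantam with steady reporters will favor regulation bypassing Yorkie. Because support for that route is mostly qualitative, we will give confidence intervals for unchanged reporters.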